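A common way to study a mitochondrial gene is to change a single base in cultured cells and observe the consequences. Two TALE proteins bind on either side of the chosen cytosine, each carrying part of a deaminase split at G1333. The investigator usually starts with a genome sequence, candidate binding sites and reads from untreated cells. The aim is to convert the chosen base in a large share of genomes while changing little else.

The two deaminase halves are not interchangeable. Their placement influences which strand is edited, so an arbitrary assignment can make a suitable site appear resistant.

First locate the strand carrying the target cytosine, which should follow a thymine and lie near the centre of a 14–20 base pair spacer. Fuse the C-terminal half to the TALE recognizing the opposite strand, and fuse the N-terminal half to the TALE recognizing the cytosine's own strand. A heavy-strand target thus takes the C-terminal half on the light-strand TALE.

This default has been checked in only one mouse cell line, and is not established for the G1397 split, zinc-finger editors or targets near the spacer's edge. Confirm it against the reciprocal arrangement by sequencing sorted cells after a week.

Next assess precision across the mitochondrial genome by dividing the mean non-target cytosine-to-thymine frequency by that of untreated cells. Strong expression can raise this ratio severalfold or more. A hammerhead ribozyme before the polyadenylation signal, T2A linkage of the monomers, or both will lower expression and can return it to about one. Always recheck the intended edit, which may also decline.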